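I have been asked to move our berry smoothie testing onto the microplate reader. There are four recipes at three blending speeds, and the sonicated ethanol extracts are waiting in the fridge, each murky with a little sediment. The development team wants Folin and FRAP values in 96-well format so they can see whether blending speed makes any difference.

A well only reports material that has met the reagent, and fruit particles can keep some of that material despite sonication. Plating supernatants might cost me a fifth to a third of the Folin signal, however hard I spin. Blending could alter that share and create a false speed effect.

So I will resuspend the extracts at each transfer and react them, still murky, in tubes. Once colour development is complete, I will filter through 0.22 μm Nylon 66, load equal volumes and read at once. Small staggered batches will keep the timing equal. Standards and blanks get identical handling, and concentration is dilution factor × (blank-corrected absorbance − intercept) / slope.

I cannot assume the size of the loss in smoothies, so I will try both orders at the extreme speeds and calculate 100 × (1 − cleared first / cleared last). I also need agreement between two dilutions, a filtered sample blank without colour reagent, and reacted standards read with and without filtration. My report will mention that vitamin C contributes to both assays.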